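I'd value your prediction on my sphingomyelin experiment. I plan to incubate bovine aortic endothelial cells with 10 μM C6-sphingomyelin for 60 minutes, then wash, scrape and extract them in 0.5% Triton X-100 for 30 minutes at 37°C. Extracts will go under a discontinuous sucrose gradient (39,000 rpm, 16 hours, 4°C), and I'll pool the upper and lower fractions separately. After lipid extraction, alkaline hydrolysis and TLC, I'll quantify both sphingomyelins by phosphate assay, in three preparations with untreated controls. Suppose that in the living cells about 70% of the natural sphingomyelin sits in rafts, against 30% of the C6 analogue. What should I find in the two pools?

The gradient reports which lipids remain in buoyant, detergent-resistant membranes after extraction, so it can reflect the living cell only if those membranes survive the Triton. Their resistance depends strongly on temperature. On ice, tightly packed sphingomyelin and cholesterol largely exclude the detergent. At 37°C, 0.5% Triton in the usual excess over lipid penetrates and dissolves most of this material, and 30 minutes is ample. Both sphingomyelins then enter mixed micelles, which stay largely in the dense loading zone. This affects the bulk of the raft lipid, so it is large enough to erase most of a 70% versus 30% contrast.

The long spin at 4°C might allow some ordered material to reassemble, and a resistant remnant may float. Neither would restore the original distribution, because the lipids have already been mixed and diluted in detergent. Any flotation acquired on cooling would reflect their behaviour in that mixture.

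The other handling steps matter less. Mild alkaline hydrolysis removes glycerophospholipids while sparing the amide bond of both sphingomyelins, and each carries one phosphate. The more water-soluble C6 analogue could be partly lost during washing or solvent partitioning, especially if the washes contain albumin, but this would mainly reduce its recovery and would not move natural sphingomyelin into the upper pool.

Most of both sphingomyelins should therefore appear in the lower pool, with little in the upper pool, perhaps slightly more of the natural lipid than of the analogue. Natural sphingomyelin in untreated controls should behave the same way. The expected 70% and 30% flotation will not be recovered. To test that difference, the cells should be extracted on ice with prechilled Triton and kept cold throughout, with caveolin-1 followed as a flotation marker and the 37°C extraction retained as a solubilisation control. Even then, detergent resistance will only approximate raft residence in living cells.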